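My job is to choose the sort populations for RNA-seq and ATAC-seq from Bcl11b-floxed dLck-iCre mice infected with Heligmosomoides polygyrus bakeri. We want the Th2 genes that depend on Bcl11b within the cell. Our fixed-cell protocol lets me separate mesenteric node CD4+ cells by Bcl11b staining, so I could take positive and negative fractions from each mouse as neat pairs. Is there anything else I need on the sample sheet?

I must add CD4+ cells from separate, equally infected controls, ideally Cre-only mice, and compare my Bcl11b-positive fraction with those first. In this model, cells that keep Bcl11b share the deleted cells' poor GATA3 and IL-4 response, even though mutant cells have an intrinsic defect. My pairs could therefore hide the very Th2 differences we want. Before dismissing an intrinsic role at any gene, I need mutant and control donor cells from the same infected host. I will book the control mice now and plan mixed bone marrow chimeras for that sort.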